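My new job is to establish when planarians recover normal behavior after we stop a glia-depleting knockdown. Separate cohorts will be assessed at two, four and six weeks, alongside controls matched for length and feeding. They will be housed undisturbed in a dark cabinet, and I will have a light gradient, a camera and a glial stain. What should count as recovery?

Colleagues will ask whether body size could distort travel times, but the controls are matched for length. The harder matter is that I will be declaring something restored because I see no difference, in animals leading a very sheltered life. Two groups will look alike whenever conditions never call on the thing that separates them.

I remember that an Aspergillus mutant lacking a sugar-adding enzyme resembles its parent in minimal medium. Only in complex broth does the parent make the extra sugar chains, probably because that medium switches the gene on.

The quiet cabinet could be my minimal medium. Glia are thought to remove neurotransmitters and waste, so there may be little call for them in an idle worm, though that explanation is untested. I might announce recovery at two weeks while function is still missing.

Even depleted worms can reach the dark nearly on time when rested. They fall well behind after sustained stimulation, so recovery must include withstanding it. Each cohort will get a five-minute baseline, 20 minutes at 50 to 100 rpm under a direct LED lamp, and an immediate retest. I cannot assume that tapping the dish would do. Continuously depleted worms should confirm that the challenge works, and I will call a cohort recovered when both its baseline and its change match those of controls.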